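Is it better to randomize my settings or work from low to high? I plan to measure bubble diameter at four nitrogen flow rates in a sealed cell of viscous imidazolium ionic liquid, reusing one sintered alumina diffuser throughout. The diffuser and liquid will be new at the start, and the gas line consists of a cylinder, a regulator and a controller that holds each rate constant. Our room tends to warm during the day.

Order would need special care if you were oscillating the gas. In cells like yours, steady bubbles can be smaller after oscillation, so steady baselines belong before it. Your line supplies only constant flow to a new diffuser and new liquid, which means that no reading follows oscillation.

Your practical concern is warming, which changes viscosity and would be confounded with flow rate in an ascending series. Let bubble size stabilize at each setting, log the temperature, and randomize the four rates within each replicate block.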